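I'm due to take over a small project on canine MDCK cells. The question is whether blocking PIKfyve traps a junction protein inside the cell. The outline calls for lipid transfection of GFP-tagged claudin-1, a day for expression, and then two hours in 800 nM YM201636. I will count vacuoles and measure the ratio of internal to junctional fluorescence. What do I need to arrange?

The step I need to expand is the one between expression and treatment. These cells will have been sitting in transfection mix, and YM201636 falls out of solution easily when such reagents are around. The evidence is informal, and carried-over reagent is only the likeliest explanation, but I don't want to report weak claudin trapping when the real trouble is a weak dose.

My first instinct was to let the vacuoles vouch for the drug. That won't do. In HeLa cells, 100 nM is enough for a mild response at four hours, and that is an eighth of what I'm adding. Vacuoles would tell me only that some drug was active.

Washing first is known to work in transfected HeLa cells. MDCK cells may be more or less sensitive to the inhibitor, so I'll start from the same procedure and check delivery in my own line.

1. I'll seed three extra wells, leaving one untransfected and giving two the reagent without plasmid.
2. On treatment day, I'll make one batch of 800 nM inhibitor in new medium, using a tube that has never held transfection mix.
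3. I'll aspirate the old medium and rinse every well at least three times with complete medium. This is the step I must not shorten, even for controls.
4. I'll dose the claudin cells, the untransfected well and one mock well. The other mock well and a parallel claudin well will get vehicle.
5. I'll scan for precipitate, consulting the mock vehicle well before blaming any speck on the drug.
6. I'll compare vacuole numbers in the dosed mock and untransfected wells before they plateau, while a shortfall could still show.

Solid material in the untransfected well would send me back to the stock, dilution or concentration, since rinsing can't cure that. If I find no drug precipitate and the early counts agree, I'll go on to measure the claudin ratio.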